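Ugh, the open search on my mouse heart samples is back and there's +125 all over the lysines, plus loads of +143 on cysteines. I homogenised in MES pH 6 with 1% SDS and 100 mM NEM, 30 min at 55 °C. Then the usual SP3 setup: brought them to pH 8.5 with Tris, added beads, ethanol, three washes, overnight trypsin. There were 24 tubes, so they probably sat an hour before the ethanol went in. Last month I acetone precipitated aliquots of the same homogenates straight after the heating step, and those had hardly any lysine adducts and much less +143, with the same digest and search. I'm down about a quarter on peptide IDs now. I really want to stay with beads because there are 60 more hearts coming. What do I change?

Keep the beads, but skip the Tris and bind at pH 6. SP3 captures protein efficiently from MES with SDS and 100 mM NEM, probably because ethanol aggregates denatured protein onto the beads despite their like charges. The damage almost certainly happened during that hour at pH 8.5 with 100 mM NEM still present. At alkaline pH, NEM reacts with lysines and protein N termini (+125), and its cysteine adducts hydrolyse faster (+143). Your acetone aliquots had the same heating and digest, which largely clears both steps.

After heating, cool to room temperature, add beads at 10:1 by weight to protein and immediately add ethanol to about 60 to 70%. Mix for 5 to 10 minutes, then wash three times with fresh 80% ethanol, resuspending fully. Only raise the pH once the NEM is gone. Have the beads ready beforehand and work in batches of eight to twelve, with experimental groups spread across batches.

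Before committing the 60 hearts, split one spare homogenate between pH 6 SP3 and acetone precipitation. Compare peptide yield, IDs and both adducts, and check the binding supernatant on a gel. Expect little protein there. If well over 10 to 20% stays unbound, check the ethanol fraction, bead amount and DNA shearing, then try 80% ethanol. You're unlikely to need a higher pH, but if you do, quench beforehand with DTT in slight excess over NEM for 15 minutes. That also reduces reversibly oxidised cysteines, so avoid it if you need those preserved for a later step.

Some +143 will still form during overnight digestion. If it remains troublesome, digest in HEPES at pH 7 to 7.5, or shorten to about four hours with Lys-C and trypsin.

The lysine adducts in the existing 24 won't usefully reverse. Search again with variable +125.048 and +143.058 on cysteine and lysine, allowing three or four missed cleavages because trypsin skips modified lysines. That should recover some IDs, but for quantitative comparison with the new hearts, prepare them again from any homogenate that never saw Tris.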